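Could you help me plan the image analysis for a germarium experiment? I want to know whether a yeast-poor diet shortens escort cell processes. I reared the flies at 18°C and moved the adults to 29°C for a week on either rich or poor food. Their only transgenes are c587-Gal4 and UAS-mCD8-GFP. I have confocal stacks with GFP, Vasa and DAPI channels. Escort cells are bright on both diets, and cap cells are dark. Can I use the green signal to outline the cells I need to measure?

Yes, trace them from the GFP. The c587 pattern becomes misleading when it is used to predict where RNAi removes a protein. Gal4 activity too faint to show GFP can still make enough hairpin, and c587 knockdown can reach cap cells as well as escort and early follicle cells, even on your temperature schedule. Your flies carry no hairpin. GFP is simply outlining membranes, and the cells you want are bright in both groups, so the ordinary analysis applies.

1. Code the files so that you do not know the diet while tracing.
2. Select GFP-positive cells among the Vasa-positive germ cells in regions 1 and 2a. Use position and shape to exclude the labeled early follicle cells farther back.
3. Follow each process through the stack from cell body to tip, applying one rule for excluding overlaps you cannot resolve.
4. Average the lengths within each germarium, and compare diets with the female as the biological replicate.

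The dark cap cells need no extra staining or correction for this measurement.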